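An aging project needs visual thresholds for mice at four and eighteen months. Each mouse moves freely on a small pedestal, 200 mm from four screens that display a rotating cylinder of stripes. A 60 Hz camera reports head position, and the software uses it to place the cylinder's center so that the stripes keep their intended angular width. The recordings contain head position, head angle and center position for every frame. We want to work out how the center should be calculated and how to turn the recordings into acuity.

These data arise from a loop in which the head moves the picture and the picture moves the head. Let p be head position and c the cylinder's center. Shifting c by Δc, at screen distance D, widens the drawn stripes on one side and narrows them opposite by a fraction of roughly Δc/D.

Setting c[t] = p[t] therefore turns every jerk into a sudden, slightly delayed expansion. The mouse can react as though something were looming, producing another jerk and another expansion. Tracking error appears nowhere in this argument, so even a perfect tracker could sustain the oscillation and disrupt stripe following.

The quantity to reduce is thus the shift per frame. Fill a buffer with the first valid position, and take

c[t] = (p[t] + ... + p[t−N+1])/N.

Subtracting consecutive values gives Δc = (p[t] − p[t−N])/N, so a jump J becomes N steps of J/N. Dead zones and speed-adaptive filters fail this requirement because they pass large, fast movements. Stripe rotation and the head angles used for scoring bypass the average.

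Geometry cannot supply N, which depends on what startles a mouse. The loop itself rests on limited qualitative observation. Begin near 0.7 seconds, or about 40 frames here, and log p and c with live animals, since recordings cannot react. Increase N until shifts and jerks stop triggering each other. Use that value at both ages, and recheck after software, frame rate or latency changes.

The price is a lag of (N−1)/2 frames, about 0.3 seconds. An offset d alters spatial frequency by up to roughly d/D, so 10 mm costs 5% until the mouse settles.

Finally, with stripes moving at 12°/s, calculate the fraction of frames with head velocity within 9°/s of theirs. Subtract the fraction obtained by scoring stationary trials against the same velocity trace. Acuity is the half-maximum frequency of a logistic fitted to the curve's descending side.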